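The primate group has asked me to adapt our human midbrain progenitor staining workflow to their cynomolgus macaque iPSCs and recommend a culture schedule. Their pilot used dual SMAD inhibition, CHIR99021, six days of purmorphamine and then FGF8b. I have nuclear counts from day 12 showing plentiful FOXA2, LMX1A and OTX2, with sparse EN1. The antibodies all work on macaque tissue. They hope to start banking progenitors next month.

I could blame species differences in WNT response, but the short purmorphamine window also needs testing. In human cultures, prolonging it can substantially increase EN1 after the other three markers have levelled off. Plentiful FOXA2 therefore cannot justify stopping.

I do not know whether macaque cells behave likewise. Across three differentiations, I will vary only whether purmorphamine stops as before or continues to a shared day 12 harvest. I will recommend whichever repeatedly yields more EN1/LMX1A double-positive nuclei per total nuclei, as long as FOXA2 and OTX2 are preserved.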